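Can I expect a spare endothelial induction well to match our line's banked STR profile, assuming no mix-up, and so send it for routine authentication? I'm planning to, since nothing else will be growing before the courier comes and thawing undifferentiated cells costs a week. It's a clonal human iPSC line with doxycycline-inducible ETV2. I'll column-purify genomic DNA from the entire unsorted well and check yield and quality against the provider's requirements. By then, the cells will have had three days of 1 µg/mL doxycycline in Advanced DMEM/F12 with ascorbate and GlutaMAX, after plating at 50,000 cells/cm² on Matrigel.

The banked profile presumably came from undifferentiated cells, while this well will have had three days of ETV2 expression in a different medium. That will change morphology, transcription and chromatin considerably. An STR assay, though, measures the lengths of repeats in purified genomic DNA, so I need to consider whether anything about induction could alter those lengths or add someone else's alleles.

Endothelial differentiation involves no programmed rearrangement of the genome. Methylation may shift, but it does not change amplicon length, and chromatin proteins are removed during extraction. The ETV2 cassette is already part of the clone, and switching it on does not move it. Three days also allows very few divisions in which a new repeat variant could arise and spread.

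The unsorted well may contain both converted and unconverted cells, and some cells may die during induction. In a mixed population, selective survival could shift allele proportions. Here the line is clonal, so the survivors should carry the same alleles whichever fate they adopt. Any drift accumulated during earlier passaging would be a property of the working culture, which is the thing being authenticated anyway.

As for foreign DNA, Matrigel comes from a mouse tumour and could contribute a trace, but human STR primers should not produce a competing profile from it. The listed medium and supplements introduce no second human cell source, and doxycycline and ascorbate will wash through the column.

That leaves quantity. At 50,000 cells per square centimetre, even a well in a 24-well plate starts with about 100,000 cells, or roughly 600 nanograms of DNA before losses. The amplification needs around a nanogram. Providers ask for more, but the planned yield and quality check already covers that.

I see nothing that a week spent thawing cells would improve. Assuming no mix-up, you can expect the induction well to match the banked profile, so extract it as planned and send it with the courier.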